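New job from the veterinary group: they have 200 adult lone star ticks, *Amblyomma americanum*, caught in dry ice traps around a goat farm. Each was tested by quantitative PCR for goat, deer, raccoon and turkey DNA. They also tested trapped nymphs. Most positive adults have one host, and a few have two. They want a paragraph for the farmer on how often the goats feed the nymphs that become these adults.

Ordinarily one would credit each adult's strongest signal to its last meal, but that assumes the earlier meal has vanished. In *Ixodes ricinus*, larval host DNA can persist across both molts and turn up about as frequently as nymphal host DNA, even by itself. Lone star ticks also feed twice before adulthood, so a goat-only adult might have met its goat as a larva.

I'll describe adult results as larval or nymphal meals of unresolved stage, without ranking them by Ct. Double positives stay in, provided the blanks are clean and the assays don't cross-react, because both meals may be real. For each stage I'll divide goat detections by all host detections, counting each host once per tick. The figure from nymphs describes larval feeding.

To answer the farmer, I'll ask for attached nymphs to be counted on goats and local wildlife.

The persistence evidence is sparse, disagrees between labs, and comes from another species. I can check it by testing lone star adults raised on two different known hosts.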